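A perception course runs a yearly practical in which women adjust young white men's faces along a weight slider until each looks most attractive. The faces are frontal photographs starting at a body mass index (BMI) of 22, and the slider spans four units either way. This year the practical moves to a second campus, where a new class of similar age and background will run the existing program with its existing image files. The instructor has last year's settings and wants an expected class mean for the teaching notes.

Both classes see frontal photographs, so last year's mean is the right prediction. Carrying a mean forward becomes risky when the stimulus format changes. Young men's faces tend to be set about one and a half BMI units heavier as 3D models shown in front and half-profile views, enough to erase an apparent preference for slimming. Here only the raters change, and swapping one similar group for another usually moves the optimum very little. The instructor should enter the previous mean without adjustment and allow for ordinary sampling error.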